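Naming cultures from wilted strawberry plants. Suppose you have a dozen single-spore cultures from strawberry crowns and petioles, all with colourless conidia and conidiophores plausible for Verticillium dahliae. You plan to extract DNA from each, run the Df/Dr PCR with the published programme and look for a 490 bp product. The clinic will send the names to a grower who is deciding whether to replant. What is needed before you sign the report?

These names will be acted on, so they need sequence confirmation. Gibellulopsis nigrescens cultures can yield the same 490 bp product as V. dahliae, and neither a plausible appearance nor the strawberry host settles which you have. This has been seen in one laboratory, for unknown reasons, and may depend on local conditions.

1. **Put known G. nigrescens DNA in each Df/Dr run.** Water controls cannot show whether this fungus gives a band in our hands.
2. **Amplify and Sanger-sequence ITS from the positives.** Use ITS1/ITS4 at 0.5 µM each, 2 mM MgCl₂ and 5 µL of a 1:49 template dilution in a 20 µL reaction. This is the essential step, because product length never proves identity. Repeat any unusable read.
3. **Build a tree.** Align with trusted references, trim everything to the same length and root on G. nigrescens NR_149327. The tree separates the two genera. Copying the first BLAST hit is unsafe, since it can call V. dahliae V. longisporum.
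4. **Validate the screen on our bench.** Make fresh extracts of two or three authenticated G. nigrescens isolates. Run them at our highest routine template amount and at one tenth of it, with V. dahliae, extraction blanks and no-template controls. This shows how far our own conditions can be trusted.
5. **Sequence any unexpected band.** The read determines the response. V. dahliae sequence suggests contamination, so decontaminate, repurify the culture and extract again. Gibellulopsis sequence demonstrates cross-priming, and higher stringency is the first thing to try.
6. **Set the rule for later submissions.** While any G. nigrescens isolate amplifies, confirm all positive unknowns by ITS. If only V. dahliae amplifies, keep screening and reserve sequencing for atypical isolates and names to be published, deposited or acted on.

For this grower, sign the report only after the tree supports each name.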